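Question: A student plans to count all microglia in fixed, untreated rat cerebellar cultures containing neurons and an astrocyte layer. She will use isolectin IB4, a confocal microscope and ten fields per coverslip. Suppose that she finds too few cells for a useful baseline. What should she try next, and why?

Model answer: Her total depends on a single probe recognising every form of its target. Forms lacking the recognised feature are scored as absent. Similarly, an antibody against the fly protein Mmp1 misses one splice form, probably because that form lacks the stretch it binds.

Here the overlooked form may be ramified microglia, which IB4 can fail to separate from background in mixed rat cortical cultures. If that holds for cerebellum, she could reject healthy cultures as sparse.

She should co-stain for Iba1, starting at 1:800, score the lectin channel first, and then look for Iba1-positive cells that she missed. A no-lectin control cannot reveal these. Her total should include every nucleated Iba1-positive cell body, with IB4 reserved for counting the round, activated ones.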